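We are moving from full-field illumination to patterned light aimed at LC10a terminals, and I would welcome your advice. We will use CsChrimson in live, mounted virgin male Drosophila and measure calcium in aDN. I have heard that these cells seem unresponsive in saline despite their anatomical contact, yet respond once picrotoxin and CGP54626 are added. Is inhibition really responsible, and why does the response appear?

Yes, inhibition hides the response, and blocking it brings out a calcium signal in the aDN dendrites. Picrotoxin shuts down GABA-A receptors and glutamate-gated chloride channels, while CGP54626 takes out GABA-B signaling. Since both reach the whole brain, their effect cannot tell you which receptor matters or where it sits. The excitation most likely passes straight from LC10a to aDN, with a newly opened path through other cells the less likely alternative.

Aiming the light more precisely does not block inhibition, so keep the drug step. Image the contacted dendrites in saline, perfuse 150 µM picrotoxin plus 50 µM CGP54626 for 15 minutes, and replay your pattern as perfusion continues. Test 300 µM picrotoxin too, for a stronger response. To exclude spontaneous firing, accept only pattern-locked signals that vehicle controls and treated, retinal-deprived controls lack.

If the higher dose yields nothing, check that your pattern drives AL5a, which needs no drugs, and leave the aDN result undecided. Build paired recordings, before and during blockade, into your first session.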